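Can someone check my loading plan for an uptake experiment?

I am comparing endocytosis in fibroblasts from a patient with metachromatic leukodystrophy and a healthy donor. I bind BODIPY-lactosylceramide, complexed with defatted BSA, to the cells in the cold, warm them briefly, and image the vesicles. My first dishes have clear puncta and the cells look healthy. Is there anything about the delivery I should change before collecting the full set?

Best answer: Keep your BSA complex. Carrier choice becomes a concern in this disease when people feed cells fluorescent sulfatide to detect weak degradation. Sulfatide carries a negative charge, which is the likely reason that cationic FuGENE HD delivers it better than albumin does. Lactosylceramide has a neutral headgroup, so that reasoning does not extend to your probe, whatever the donor's diagnosis.

Carry on with cold binding, wash away unbound complex, and warm every dish to 37 °C for the same interval. Chill the cells again and strip the remaining surface label with several cold washes containing defatted BSA. Then image in medium without phenol red, holding exposure constant and avoiding saturated pixels.

Include an unlabeled dish for autofluorescence and a labeled dish that is stripped without ever being warmed, which shows how much signal survives without endocytosis. An unstripped cold dish will tell you whether both cultures bind similar amounts initially. Subtract background and compare internal fluorescence relative to that initial binding, repeating on separate days.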